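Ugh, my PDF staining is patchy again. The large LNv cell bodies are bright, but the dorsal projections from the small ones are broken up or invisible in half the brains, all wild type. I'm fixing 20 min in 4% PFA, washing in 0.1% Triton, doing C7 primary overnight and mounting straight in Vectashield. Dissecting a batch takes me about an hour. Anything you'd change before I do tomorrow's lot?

My best bet is uneven fixation, if early brains sit in buffer for that hour. The fine projections deteriorate and lose signal long before the large cell bodies do.

- Fix within 10 minutes of dissecting, in small batches, for 30 minutes at room temperature in fresh 4% PFA.
- Raise Triton to 0.3 to 0.5% throughout, block in 5% goat serum, and give C7 two nights at 4°C for better penetration.
- Dissect around ZT1 to ZT3, when PDF in the dorsal terminals peaks.
- Equilibrate in Vectashield overnight and mount posterior side up with spacers, so the projections face the objective uncrushed.

Keep early and late dissections separate to check for a timing effect. If it's still patchy, fix whole flies for about 2.5 hours in PFA with 0.1% Triton, then dissect.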